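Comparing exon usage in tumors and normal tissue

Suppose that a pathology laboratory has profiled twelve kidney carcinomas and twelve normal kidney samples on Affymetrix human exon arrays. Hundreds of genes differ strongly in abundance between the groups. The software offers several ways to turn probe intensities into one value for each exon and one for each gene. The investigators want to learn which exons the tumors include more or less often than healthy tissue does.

The splicing index is SI = ΔE − ΔG, the exon's log2 change minus its gene's. Expression cancels only if both estimates respond to it equally. PLIER exon estimates and IterPLIER gene estimates do not, probably because IterPLIER favors bright probesets, which change more. Imagine a normally spliced gene whose exons rise by 1.5 while its gene estimate rises by 2. Each exon scores −0.5 and appears skipped. A falling gene produces false inclusion instead. Neither expression filters nor stricter p-values cure this.

The remedy is RMA at both levels. Run `apt-probeset-summarize -a rma` with `-s` for core probesets and then with `-m` for core meta-probesets. After removing undetected and cross-hybridizing exons, and genes not expressed in both groups, test the per-sample difference between the log2 exon and gene values.

Then plot SI against ΔG, expecting a correlation near zero. Count skipped and included exons separately in rising and falling genes. Splits between 30:70 and 70:30 are ordinary, whereas about 90:10, reversing with direction, suggests an artifact. Individual events still need RT-PCR.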